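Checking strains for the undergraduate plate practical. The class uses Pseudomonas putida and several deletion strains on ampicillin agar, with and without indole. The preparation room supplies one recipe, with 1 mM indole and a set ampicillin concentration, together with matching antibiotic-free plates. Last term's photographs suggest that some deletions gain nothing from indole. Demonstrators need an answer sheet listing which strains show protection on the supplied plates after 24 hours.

Use a direct comparison at the class concentration. An indole series is needed when an unprotected mutant is to be taken as evidence that a gene is required, because the mutation may have moved protection to a lower or higher dose. The answer sheet concerns only the supplied recipe, so protection at another dose would not change any entry.

1. Grow independent cultures of each strain and adjust them to the same density. Include the parent, which shows whether the batch of plates works.

2. Spot tenfold dilutions on plain, indole, ampicillin and combined plates. The first two reveal whether indole itself impairs growth.

3. Enclose the indole plates separately from the others. Indole vapour can protect cells on control plates and hide a real difference.

4. Read everything at 24 hours. Cells can consume indole and colonies keep growing, so the timing should match the class schedule.

5. Convert countable spots to viable counts, and record empty spots as detection limits. An empty spot means only that too few cells grew to be seen in that volume.

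6. Calculate log10(combined count/indole count) − log10(ampicillin count/plain count). A consistently positive value indicates protection after allowing for growth without the antibiotic. If both ampicillin plates are empty, mark the strain as unscorable on this recipe.

7. Regrow isolated or irregular survivors without either compound, then retest them. Stably resistant cells can otherwise be mistaken for protected ones.

8. Enter each scorable strain as "protected" or "protection not detected on the class plates", and print both concentrations on the sheet. Note any strain that grows poorly on indole alone. This wording tells demonstrators what students should see and matches what was measured.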